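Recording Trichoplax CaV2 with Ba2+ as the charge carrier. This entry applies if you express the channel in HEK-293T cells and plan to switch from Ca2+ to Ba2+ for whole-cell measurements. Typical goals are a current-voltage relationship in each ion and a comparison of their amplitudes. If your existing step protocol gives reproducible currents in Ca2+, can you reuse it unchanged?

Expect the unchanged protocol to give Ba2+ peaks that fall from one sweep to the next, however stable the Ca2+ currents are. This is separate from the normal decline of current during a pulse. It distorts the current-voltage relationship because each peak reflects its place in the sequence as well as its voltage.

The obvious adjustments do not cure it. The loss continues with 60 s rests at -100 mV, and it continues in a bath with Ba2+ as the only charge carrier. Its cause is unknown, but a brief, strongly negative prepulse stops it.

1. Use the conditions in which the fix is known to work: rat CaVβ1b and CaVα2δ1 subunits, 20 mM Ba2+ in a Mg2+-free bath, and 0.5 mM internal EDTA.

2. Set the holding potential to -100 mV and the interval between sweeps to 30 s.

3. Insert a 50 ms step to -200 mV immediately before every test step, including the first. This is the essential change.

4. Apply the same waveform to every ion and channel being compared. Trichoplax CaV2 currents in Ca2+ appear unaffected by it.

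5. Allow for a smaller Ba2+ signal. At +10 mV with 20 mM of each ion, the stabilized current is about one and a half times the Ca2+ current, whereas without the prepulse it begins at about four times. Which figure represents relative permeation is not established.

6. Describe the prepulse wherever you quote a Ba2+/Ca2+ ratio.

If you see fading with other solutions or host cells, treat the prepulse as something to test. Repeat a single step, such as +10 mV, with and without it, and graph the peaks by pulse number. Limit this to a few cells at first, because seals can suffer at -200 mV. Make the prepulse routine in that preparation if it eliminates the downward trend.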